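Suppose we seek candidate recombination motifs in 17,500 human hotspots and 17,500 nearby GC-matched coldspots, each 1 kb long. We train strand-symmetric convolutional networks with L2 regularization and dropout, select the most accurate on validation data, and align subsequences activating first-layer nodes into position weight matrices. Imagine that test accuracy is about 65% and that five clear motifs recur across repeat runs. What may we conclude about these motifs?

Each first-layer node in a convolutional network slides a short filter along the DNA and responds where the sequence matches its weights. Training favors filters that help separate hotspots from coldspots, and strand symmetry makes a pattern and its reverse complement count as the same feature. Aligning the subsequences that activate a node turns its preference into a position weight matrix. Because the coldspots are nearby and GC-matched, overall GC content and broad regional differences offer the network little help.

A flexible network can also memorize accidents of its training set, so we might ask whether these motifs are merely chance patterns. Such patterns would give about 50% accuracy on unseen sequences. If even a tenth of the 35,000 sequences were held out for testing, the standard error on accuracy would be roughly 0.8 percentage points, putting 65% far beyond chance. Choosing the best model on validation data does not inflate that separate test score. Regularization and dropout further discourage memorization, and filters fitting noise would tend to be diffuse and to vary between runs. Five clear, recurring motifs from networks that generalize are therefore very unlikely to be products of overfitting.

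The modest accuracy is also reasonable. Hotspot activity depends on chromatin and PRDM9 genotype as well as local sequence, so short motifs should give only partial discrimination.

We may conclude that the five motifs are reproducible sequence features that help distinguish human hotspots from matched coldspots, and that they are good candidate recombination motifs. Counting their occurrences in each held-out class will give the direction and size of each association, and comparing them with known motifs, especially the PRDM9-associated CCNCCNTNNCCNC, will show which are familiar and which are new candidates for functional testing.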